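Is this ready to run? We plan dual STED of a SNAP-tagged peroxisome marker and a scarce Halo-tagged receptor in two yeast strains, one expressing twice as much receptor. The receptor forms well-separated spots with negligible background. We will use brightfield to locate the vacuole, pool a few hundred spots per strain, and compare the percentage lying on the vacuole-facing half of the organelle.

Unequal expression makes this resemble a risky comparison, since any score that climbs with signal strength favours the brighter group. Intensity correlation is such a score. A scarce protein's STED profile probably owes much to chance detection, which lowers r, and that job is better done with a Halo marker in STED and a confocal GFP partner.

The bias needs a route from abundance into the score, though, and yours has none. You divide spots on one side by all detected spots. Missing molecules at random reduces both counts in proportion, leaving the expected percentage unchanged.

Go ahead with your present tags and both channels in STED. Outline each organelle, assign its spots to the two halves, and compare the percentages across replicate cultures as usual.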